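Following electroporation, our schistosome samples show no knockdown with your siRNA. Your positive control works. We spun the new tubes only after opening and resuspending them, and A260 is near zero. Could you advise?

The most likely explanation is that there is little or no siRNA in your solution. Dried pellets can come loose in shipping and be lost when an unspun tube is opened, or stay in the cap where the buffer never reaches them. Your working positive control suggests that the electroporation is fine, and the target sequence hasn't yet had a fair test.

Please try these checks in order:

- Recover anything left in the tube. Close it, vortex and invert so the liquid wets the cap, leave it at room temperature for 30 minutes with gentle mixing, then spin and measure again. If the reading rises, the pellet was undissolved and you can dose from the measured concentration.
- Check the measurement. Read the undiluted stock on a microvolume instrument, blanked with your resuspension buffer, alongside the positive control. A 20 µM stock is about 270 ng/µl, or an A260 of roughly 6 to 7 at a 1 cm path length. If both read near zero, suspect the blank or instrument.
- Check the volume added. A 5 nmol tube needs 250 µl to give 20 µM, and a heavily diluted working solution may be too weak to read.

If only the new tubes still read near zero, the material was lost or the tubes were underfilled. Degradation wouldn't explain it, because degraded RNA still absorbs at 260 nm. Please don't use more parasites on those tubes. Send us the order and lot numbers, resuspension volumes and readings so that we can check the fill records and look into replacement.

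With fresh tubes, spin briefly before opening, resuspend in RNase-free buffer, confirm the A260 and freeze aliquots at −20 °C or below. Repeat at the dose that works for your positive control, include a non-targeting siRNA, and measure transcript after two to three days. If a verified stock still gives no knockdown, test two or three other sequences against the same gene.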